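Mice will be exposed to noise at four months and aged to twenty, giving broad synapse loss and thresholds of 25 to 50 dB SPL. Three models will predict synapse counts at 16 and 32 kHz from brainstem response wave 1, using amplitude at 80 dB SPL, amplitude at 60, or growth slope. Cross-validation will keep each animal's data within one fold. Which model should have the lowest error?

Model answer: Correlated measurements from one mouse could flatter all three models, but grouping the folds by animal prevents that leakage.

What separates the models is how much they rely on intense stimulation. An intense input makes a response less dependent on the system's sensitivity, which does not guarantee that it depends more faithfully on the number of working parts. Additional contributors may enter and mask a shortfall.

In the cochlea, those contributors would be fibers tuned to other frequencies. Synapse loss may also weaken responses to soft sounds disproportionately, and the mechanism remains open. Someone who considered only outer hair cell damage would back 80 dB and accept a worse predictor.

Expect the 60 dB model to win, with an error near two synapses per inner hair cell, about half a synapse better than at 80. Slope should offer no improvement. This is a particular fact about broad loss in mice, established in only one strain, and it puts wave 1 about level with the best envelope following response. Make 60 dB the primary measure, and collect enough averages to resolve it in the ears with the highest thresholds.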